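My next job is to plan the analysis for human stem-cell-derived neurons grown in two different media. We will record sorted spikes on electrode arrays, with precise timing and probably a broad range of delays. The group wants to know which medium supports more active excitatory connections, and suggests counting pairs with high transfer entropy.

I need to know what would go into that count. Transfer entropy has no sign, and in simulated networks its upper ranks fill with anticorrelated pairs that mostly lack synapses. The large benefit of excluding them is established for sparse, irregular firing in random model networks. For our cultures, it tells me to look at how many leading pairs are negative in each medium.

I mustn't reject real synapses just by picking the wrong lag. I'll view 1 ms cross-correlograms first, then try signing at each plausible peak. With binary source and delayed target states, my test is whether the two matching counts multiplied together, n11·n00, exceed the mismatching product, n10·n01.

Pairs that pass still need background correction. I'll raise their scores to the least-skewing power and regress out the sender's mean outgoing score times the receiver's mean incoming score, with that pair withheld from both means.

I'll begin by testing this whole sequence on simulations matched to each medium's firing, and hold the comparison until that is done.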